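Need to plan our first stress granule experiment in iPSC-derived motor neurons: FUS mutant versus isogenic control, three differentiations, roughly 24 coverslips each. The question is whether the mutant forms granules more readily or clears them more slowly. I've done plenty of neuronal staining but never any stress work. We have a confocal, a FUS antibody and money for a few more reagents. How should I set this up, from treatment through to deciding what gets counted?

I'd use sodium arsenite, testing formation at a submaximal dose and clearance after a full one. Pilot 0.05 to 0.5 mM for 60 minutes on spare coverslips, since neurons vary in sensitivity.

Assuming 24 coverslips per differentiation, run six conditions per genotype in duplicate: untreated, low dose for 30 and 60 minutes, 0.5 mM for 60 minutes, and that dose followed by 90 minutes or 4 hours of recovery. Match age and density. Wash gently twice and recover in saved, warm conditioned medium, as neurons lift easily and fresh medium can stress them.

Buy a G3BP1 antibody from a different host than your FUS antibody, plus chicken MAP2. Fix in 4% PFA for 15 minutes. Confirm once that foci contain TIAR or eIF3b, and check motor neuron purity with ISL1. Make sure your mutation leaves the FUS epitope intact.

Take blinded z-stacks at fixed settings, choosing 50 to 100 neurons per coverslip by MAP2. Define granules by G3BP1, because FUS recruitment will differ by genotype. Decide beforehand to score the percentage of somata with at least two granules, then granule area and cytoplasmic FUS. Express recovery relative to each line's peak, and count surviving neurons, since death can mimic clearance. Analyse by differentiation, paired, with n = 3. If arsenite proves too toxic, try an hour at 43°C.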